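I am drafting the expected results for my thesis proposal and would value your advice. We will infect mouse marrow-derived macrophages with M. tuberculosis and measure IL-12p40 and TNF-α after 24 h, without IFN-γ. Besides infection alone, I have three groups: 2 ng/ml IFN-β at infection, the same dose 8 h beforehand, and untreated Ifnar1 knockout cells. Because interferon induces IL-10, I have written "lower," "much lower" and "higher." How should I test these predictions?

Change them to "lower," "higher" and "lower." An 8 h pretreatment tends to enhance p40, and TNF-α less strongly, even though IL-10 rises. The knockout asks a separate question about endogenous interferon, whose loss reduces both cytokines under your conditions.

Expand the treatment groups to leads of 12, 8, 4, 2 and 0 h, with one infection time, one harvest and uniform washout handling. Express each result as treated divided by matched untreated infected wells. Use independent repeats to find where that ratio crosses one, and verify suppression at 0 h in each run before calling the effect reversed.

Add IL-10 and IL-1β assays. Expect IL-1β suppression merely to fade with long leads, and expect the knockout to secrete more of it than infected wild-type cells. To test mediation, compare fold changes with and without IL-10 receptor blockade at each lead, because blockade lifts the baseline.

Present the enhancement as a lightly supported prediction that your series will check. Avoid promising more IL-12p70 or protection in mice.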